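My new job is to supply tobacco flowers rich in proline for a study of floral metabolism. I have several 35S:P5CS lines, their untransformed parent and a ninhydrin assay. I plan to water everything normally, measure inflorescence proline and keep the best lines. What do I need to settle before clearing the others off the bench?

A quick cull could mistake usable lines for failures. In proline-deficient Arabidopsis, 35S:P5CS2 leaves floral proline low, yet 100 mM NaCl twice weekly from the onset of flowering restores roughly the unstressed wild-type level, without rescuing pollen. That benefit isn't established for tobacco, so I'll first compare each line's inflorescences with those of its parent, grown alongside on plain water. Lines clearly above the parent can stay on water. For the rest, I'll try salt on a few plants, treat the parent identically, and remeasure floral proline before discarding anything.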